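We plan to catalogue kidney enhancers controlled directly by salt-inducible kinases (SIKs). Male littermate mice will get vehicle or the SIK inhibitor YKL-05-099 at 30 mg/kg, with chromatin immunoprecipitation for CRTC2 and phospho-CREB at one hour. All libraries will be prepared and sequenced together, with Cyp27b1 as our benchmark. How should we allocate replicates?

Batch effects would be the usual concern, but processing everything together covers that. What replication can't fix is defining "direct" by one drug's effect, since anything else the drug disturbs gets credited to its target. In amyloid research, an inhibitor of one route to protein clusters also neutralises finished clusters, so that route is blamed for another's products.

Your second route is parathyroid hormone (PTH), upstream of SIKs. YKL-05-099 can raise serum PTH, which probably explains its hormone-sized increase in phospho-CREB at Cyp27b1. Your catalogue could therefore include reproducible but indirect hits.

Labs differ on the PTH rise, so check it before committing animals. Measure PTH and the opposing hormone FGF23 from 30 minutes to 24 hours, including one and three hours. Then spread replicates across both your groups and the structurally unrelated SK-124, which can recruit CRTC2 without raising PTH or phospho-CREB. If it does so for you, list shared responses as probably direct.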